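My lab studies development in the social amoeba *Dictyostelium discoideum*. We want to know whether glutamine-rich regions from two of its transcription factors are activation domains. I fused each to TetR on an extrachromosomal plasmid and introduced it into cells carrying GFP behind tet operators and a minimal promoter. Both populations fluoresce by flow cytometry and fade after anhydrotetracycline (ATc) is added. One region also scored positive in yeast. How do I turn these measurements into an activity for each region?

Build an amoeba strain that expresses TetR with no added region, and measure both candidates against it. Fading on ATc shows that expression depends on the bound protein, but it cannot tell you which part of that protein is responsible. In *Plasmodium berghei*, TetR alone can account for practically all of a fusion's output. That behaviour is known from one reporter design and has no established mechanism, so it may be negligible in your amoebae. This strain is how you find out.

1. Put the control and both fusions into the same locus as single copies, with identical promoters and reporter. Your present plasmids vary in number between cells, which confounds brightness with dosage.
2. Bring along untransformed amoebae for autofluorescence, a fusion strain with the operators deleted to test their role, and a constitutive GFP strain as a yardstick.
3. Compare TetR protein levels on a western blot. If you later move these AT-rich coding sequences to another host, they may need recoding.
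4. Collect all strains at the same stage, such as exponential vegetative growth, and record mean fluorescence with and without ATc.
5. For untreated cells, divide (fusion − untransformed) by (TetR-only − untransformed) to obtain fold activation. If the control is hardly above autofluorescence, simply subtract TetR-only from the fusion.
6. Repeat in independent experiments and test each fusion against TetR-only. A significant excess supports an activation domain, while similar values mean that the region makes no detectable contribution.
7. List the response to ATc in a separate column, since it describes the quality of the switch.

The yeast result justifies testing that region, but activity need not carry over between species. Shuffling a region would not supply a negative control either, because shuffled versions can remain active. For now, you have two repressible reporters, and the role of each region remains open.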